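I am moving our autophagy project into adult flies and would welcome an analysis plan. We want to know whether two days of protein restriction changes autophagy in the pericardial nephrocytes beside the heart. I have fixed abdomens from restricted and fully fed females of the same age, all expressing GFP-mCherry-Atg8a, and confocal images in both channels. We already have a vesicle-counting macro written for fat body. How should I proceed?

Find out how the reporter behaves in your cells before running that macro. In their relatives, the larval garland nephrocytes, turnover appears so fast that large autophagosomes are not seen and mCherry is patchy. More autophagy shows up there as less whole-cell GFP, and vesicle counts can reverse the answer. Even in garland cells, laboratories disagree, so adult pericardial cells need their own validation.

First, image flies expressing neutral, Tor or Atg5 RNAi, with equal UAS copy number and the same driver, temperature and microscope settings. If Tor knockdown makes the cells fainter and Atg5 knockdown makes them brighter, adopt intensity as your index. Otherwise, do not equate dimming with autophagy.

Once validated, measure background-corrected mean GFP inside each cell boundary, average per fly, and divide by the mean for fully fed flies. A result under one suggests that restriction promotes autophagy.

Protein restriction can also reduce reporter synthesis. Put flies expressing ordinary GFP on both diets, and seek ultrastructural confirmation of any important difference.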